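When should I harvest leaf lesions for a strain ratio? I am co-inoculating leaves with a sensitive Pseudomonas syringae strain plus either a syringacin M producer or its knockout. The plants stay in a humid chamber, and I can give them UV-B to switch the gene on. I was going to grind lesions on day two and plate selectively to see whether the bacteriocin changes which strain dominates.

Excise the lesions on day two, but delay grinding. Hold them for two days over saturated MgCl₂ (about 33% relative humidity), then mist them and allow two days at 100% humidity and 25°C. Now plate, and compare the producer-to-sensitive ratio with the knockout-to-sensitive ratio.

Switching the gene on with UV-B probably leaves the protein trapped. Drying releases it, and its effect appears as survivors regrow, so fresh lesions can miss it. This rests on one strain pair and detached tissue, so also plate some lesions before drying as a check.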